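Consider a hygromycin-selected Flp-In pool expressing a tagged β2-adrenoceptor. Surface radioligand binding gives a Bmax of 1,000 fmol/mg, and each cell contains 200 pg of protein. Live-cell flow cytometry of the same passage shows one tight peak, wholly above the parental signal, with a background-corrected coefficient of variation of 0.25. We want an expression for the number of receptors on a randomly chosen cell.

Binding sums over cells, so it yields only their mean. One femtomole is 6.02 × 10⁸ molecules and one picogram is 10⁻⁹ mg, giving M = 0.602 × 1,000 × 200 ≈ 120,000.

When resistance is the only evidence about a pool, this mean could conceal negative and very bright cells. Here cytometry shows one tight positive peak, so a single narrow distribution is appropriate.

For a lognormal, CV² = exp(σ²) − 1 and M = exp(μ + σ²/2). Inverting gives σ² = ln(1.0625) ≈ 0.061 and μ ≈ 11.67. The count is therefore N = exp(11.67 + 0.246Z), where Z is standard normal.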